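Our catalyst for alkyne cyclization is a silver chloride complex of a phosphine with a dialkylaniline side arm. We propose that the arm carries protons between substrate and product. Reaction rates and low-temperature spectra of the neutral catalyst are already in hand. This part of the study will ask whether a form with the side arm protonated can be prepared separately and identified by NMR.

Samples will be prepared with HCl, because the anion is likely to decide whether the metal stays bound. Triflic acid, the customary choice, can yield phosphonium and insoluble AgCl however carefully the tube is chilled. We suspect the same of HBF₄, without direct evidence. Added chloride seems to preserve the complex as an ammonium dichloroargentate.

We will cool 10 mg of catalyst in CD₂Cl₂ over dry ice, add 4 M HCl in dioxane at 0.25 µL per µmol, and load it into a probe at −70 °C. An unresolved ³¹P hump will be reexamined at −60 °C and −50 °C. That is our provisional ceiling against decomposition. It is borrowed from a single ligand, so we will recool and check that the original spectrum returns.

A positive assignment will require an N–H correlation in the ¹H–¹⁵N HSQC and a new phosphorus doublet that persists under proton decoupling. A doublet that collapses will be scored as phosphonium, since both couplings can approach 500 Hz.

We will describe the product as a probable zwitterion. It will not establish that the simple protonated AgCl cation exists during catalysis.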